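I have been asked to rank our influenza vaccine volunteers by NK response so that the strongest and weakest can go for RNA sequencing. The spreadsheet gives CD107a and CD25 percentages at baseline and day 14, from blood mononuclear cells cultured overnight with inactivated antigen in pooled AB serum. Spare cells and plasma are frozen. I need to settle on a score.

First I should rerun both visits for IFN-γ, using intact and protein G-depleted portions of one serum lot. I will rank background-subtracted gains within each medium and cytomegalovirus group, since seropositive people gain little.

The existing columns could rank noise, because pooled IgG already supports both markers and vaccination barely moves them. CD25 also needs type I interferon, with no detectable IL-2 dependence.

An antibody score requires CD107a from the same baseline cells in each volunteer's pre- and post-vaccination plasma, separated by vaccine type. Intramuscular vaccination can raise it, but laboratories disagree, so I will pilot both scores before choosing anyone.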